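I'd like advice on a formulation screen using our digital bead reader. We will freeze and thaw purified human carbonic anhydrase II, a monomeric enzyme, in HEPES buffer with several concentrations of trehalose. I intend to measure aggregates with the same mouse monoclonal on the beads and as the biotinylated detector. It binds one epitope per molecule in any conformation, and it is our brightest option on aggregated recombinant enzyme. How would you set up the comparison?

Use that antibody on both sides, as you intend. The design becomes doubtful in plasma assays for normally oligomeric proteins such as p53, where controls can approach patient readings, perhaps through native oligomers or bridging by anti-mouse antibodies. Your enzyme is a purified monomer in buffer, which removes both possibilities. Once captured, a lone molecule has no second epitope for the detector.

1. Run buffer blanks and a dilution series of aggregated enzyme to confirm reagent performance and find the working range.
2. Prepare replicate tubes of each formulation, and keep an unfrozen portion of each as its baseline.
3. Put the remaining tubes through identical freezing and thawing cycles.
4. Dilute everything to matching protein and trehalose concentrations, so that assay conditions are equal, and read two dilutions within the working range.
5. Subtract each formulation's unfrozen reading. Check for precipitate as well, since settled protein can escape sampling.

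Take forward the formulation that keeps the enzyme in solution and shows the smallest rise in signal.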